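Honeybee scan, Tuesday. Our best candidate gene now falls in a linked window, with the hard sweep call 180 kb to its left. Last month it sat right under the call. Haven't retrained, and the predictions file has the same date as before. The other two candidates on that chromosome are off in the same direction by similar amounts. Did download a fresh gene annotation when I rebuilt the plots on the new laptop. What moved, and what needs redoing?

Most likely the gene coordinates moved, because the new annotation belongs to a different assembly from the one you mapped to. Three genes shifting together against unchanged predictions fits that well. In honeybee, the usual mix-up is Amel_4.5 versus Amel_HAv3.1.

Compare the assembly name and chromosome lengths in the new GFF header with your reference index or BAM header. Then look up your best candidate in both annotations, if you still have the old one. A difference of about 180 kb settles it.

If they differ, get the annotation matching your reference and redo the plots, gene assignments and any enrichment tests made with the new file, on every chromosome. Training and predictions can stand. If you need the other assembly's coordinates, lift the windows over and check any that split, or use Liftoff to bring the new gene models onto your reference. Confirm that last month's annotation matched too, since the original overlap only counts if it did.

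If the gene coordinates agree, suspect the rebuilt plots. Drawing windows by their start instead of their midpoint would shift every call left. Compare the raw prediction row directly with the gene's position, and if they overlap, just fix the script and replot.

Keep the matching GFF beside the reference, with the assembly accession in its filename.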